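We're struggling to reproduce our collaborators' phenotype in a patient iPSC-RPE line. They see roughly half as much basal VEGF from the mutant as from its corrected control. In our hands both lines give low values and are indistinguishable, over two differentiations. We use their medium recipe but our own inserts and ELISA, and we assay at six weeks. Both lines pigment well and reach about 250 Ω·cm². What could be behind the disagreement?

My first suspect is your inserts. Low values in both lines suggest that something is limiting VEGF recovery or detection, which could hide a twofold difference. In order, I'd consider these causes:

1. The membrane or coating is holding VEGF back. Inserts sold as 0.4 µm vary widely in pore density, and VEGF165 binds matrices such as Matrigel. Pigment and TEER won't reveal either problem. Match your collaborators' exact insert and coating.

2. Your samples are near the ELISA's floor. Check that they sit well above the lowest standard and unconditioned medium, and that spiked VEGF gives 80 to 120% recovery. If not, collect for longer, adjust the dilution or use their kit.

3. Your collections differ. A shorter interval or larger basal volume lowers the concentration. Match their timing and volumes, and compare pg per cm² per 24 hours.

4. The phenotype appears later. Secretion can keep maturing after pigment and resistance look good, so match their culture age and passage, or resample at eight and twelve weeks.

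The quickest way to separate these is to swap frozen basal medium from both lines and run it in both labs. If you see the difference in their samples, your ELISA is fine and the problem lies in culture or collection. If only they detect it in yours, change kits.

Meanwhile, put about 1 ng/mL VEGF above cell-free inserts of both types, coated and uncoated, and measure both chambers at 4 and 24 hours. Slow transfer suggests restricted diffusion, while a missing total suggests binding. Assay any saved apical medium too, since healthy apical values alongside low basal ones would implicate the insert.

Next time, split one differentiation across their inserts and yours, with at least three wells per line on each, and collect both sides for 24 to 48 hours. If the lines still look alike, exchange cells and confirm genotype and karyotype in both labs, since a mix-up or clone effect then becomes plausible.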